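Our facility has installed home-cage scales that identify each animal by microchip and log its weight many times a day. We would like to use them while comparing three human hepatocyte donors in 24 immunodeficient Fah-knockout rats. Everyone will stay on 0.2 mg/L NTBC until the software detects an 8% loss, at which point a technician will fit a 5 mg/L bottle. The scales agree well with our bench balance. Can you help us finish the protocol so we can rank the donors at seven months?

What stands out is that only a weight alert can end an injury phase. In Fah-deficient rats, weight does not dependably reflect ALT and AST, and measuring it more often cannot repair that. Nor does 0.2 mg/L make waiting safe, since rats left on it typically die in about three weeks. Have the software issue bottle changes by date.

1. Calibrate in small groups without grafts. Find a concentration that injures substantially while extending survival. Expect 0.05 mg/L to behave like no drug and 0.5 mg/L to do little damage. Then select the longest phase tolerated repeatedly, using survival, enzymes, and fibrosis.
2. Check with Ki67 that cycling sets roughly 3% of host hepatocytes proliferating and that retrorsine suppresses this.
3. Hold recipients on 5 mg/L, randomize them to donors, and inject retrorsine at 30 mg/kg intraperitoneally on day −14.
4. On day −7, begin **7 days at 0.2 mg/L, then 4 days at 5 mg/L**, unless calibration indicates otherwise.
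5. On day 0, infuse 2.5 million hepatocytes into the portal vein.
6. Program the 11-day repeat through to the end. Full-dose bottles go on at days 0, 11, 22, and so on, with low-dose bottles at days 4, 15, and 26 onward. Arrange weekend cover, because running nine-day phases can kill about half a cohort.
7. Keep the alerts and clinical checks for early rescue or euthanasia. A steady trace never justifies extra low-dose days.
8. Compare donors by serial human albumin and by the human-marker-positive fraction of whole sections from three lobes. Good grafts may reach about a third of the liver by seven months, and some will stall.

This regimen has only a small evidence base. The contribution of scheduling alone is unknown, and it has not been compared with low-dose cycling triggered by weight. Pair your calibration enzyme readings with the scale records to see how they relate in your colony.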